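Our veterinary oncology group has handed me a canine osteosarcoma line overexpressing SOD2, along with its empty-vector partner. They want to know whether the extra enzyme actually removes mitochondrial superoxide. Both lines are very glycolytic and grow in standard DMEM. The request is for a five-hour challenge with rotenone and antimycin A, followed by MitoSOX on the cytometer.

Most people would pipette the drugs straight into the dishes. Yet glucose can keep the signal near baseline even under heavy dosing, leaving SOD2 nothing visible to reduce. I'll therefore wash twice and deliver the challenge in DMEM lacking glucose, with dialyzed serum, 0.5 µM rotenone and antimycin titrated from 1 to 100 µM. The strong signal should come from combining withdrawal with inhibition. Evidence is mixed, and dog cells may differ, so first I'll give the empty-vector line each treatment alone, both and neither, reading only viable cells.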